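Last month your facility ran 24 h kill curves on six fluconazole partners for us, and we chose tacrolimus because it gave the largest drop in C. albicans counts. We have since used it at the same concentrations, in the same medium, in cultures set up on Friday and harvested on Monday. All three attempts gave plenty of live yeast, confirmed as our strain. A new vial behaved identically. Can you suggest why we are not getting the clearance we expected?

Most likely, survivors regrow over the weekend. Fluconazole plus tacrolimus can kill strongly at 24 h yet allow regrowth by 72 h, so our curves stopped too early to choose a partner for your cultures. Why the cells recover is uncertain. Tacrolimus loss through degradation or adsorption could contribute, as could a heavier inoculum than ours.

We should compare all six partners again at our original inoculum, counting washed samples at 0, 24, 48 and 72 h. We would rank on 72 h counts and check regrowth after washout, since a slower partner may clear better. Brefeldin A is a useful benchmark partner for sustained killing, whereas cyclosporin A can allow the same rebound as tacrolimus.

In a parallel tacrolimus arm, replace the medium and both drugs daily. If that clears the culture, suspect declining exposure and keep replenishing. A plateau or regrowth in both suggests tolerance, while poor killing at 24 h points to a setup difference. Retest survivors against the combination to check for resistance.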